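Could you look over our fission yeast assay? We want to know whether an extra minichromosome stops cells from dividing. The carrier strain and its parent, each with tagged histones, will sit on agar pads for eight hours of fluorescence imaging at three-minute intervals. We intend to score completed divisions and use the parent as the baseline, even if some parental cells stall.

Add duplicate pads of both tagged strains, and incubate them without filming. Compare the increase in cell number over eight hours across all four conditions, using brief bright-field counts at the start and finish.

A filmed parent is a fair baseline only if imaging affects both strains alike. Mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex mostly arrest during confocal movies, but not otherwise. Whether yeast share that problem is an open question, which makes this your first check. Base your claim about the minichromosome on the unfilmed pads.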